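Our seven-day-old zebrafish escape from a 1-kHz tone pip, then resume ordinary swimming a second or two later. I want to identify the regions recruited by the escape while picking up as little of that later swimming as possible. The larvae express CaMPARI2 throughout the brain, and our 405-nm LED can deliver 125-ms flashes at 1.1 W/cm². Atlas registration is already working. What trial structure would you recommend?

Place each 125-ms flash from 625 to 750 ms after the pip. Crowding it up against the escape may seem more specific, but conversion is generally stronger and steadier once half a second has passed. This window allows that wait and still closes before routine swimming resumes. Expect smaller fold changes than a 250-ms flash starting at 750 ms would give.

Run about 100 trials at 45-s spacing, for 12.5 s of total illumination. In the comparison group, light the final 125 ms before every pip, which matches both exposure and slow shifts in behavioral state. Count escapes under both schedules to confirm that they match.

Express each fish's regional red/green ratio, R, as log2(R / median control R). Auditory and reticulospinal regions should be among the leaders. If they are patchy, examine timing before increasing the dose.

Other groups have had uneven results with such delays. Before committing, test 625 ms alongside 250, 500, 750 and 1,000 ms, using around ten larvae per setting and those same regions as your benchmark.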